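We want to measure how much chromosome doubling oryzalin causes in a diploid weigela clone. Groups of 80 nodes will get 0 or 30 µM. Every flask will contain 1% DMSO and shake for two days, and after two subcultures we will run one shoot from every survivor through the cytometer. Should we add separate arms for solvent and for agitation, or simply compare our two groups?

Your drug arrives with a good deal of handling, and an agent can be credited with whatever its delivery does. Shaking in liquid with solvent can itself yield a few tetraploids and mixoploids, even from diploid axillary buds, which could make a weak dose look effective.

That mistake needs a comparison group that escapes the handling or the measurement. Your zero-dose nodes get the same DMSO, shaking and cytometry, so any background appears on both sides. Extra arms would only explore where it comes from.

Compare your two groups. Subtract the zero-dose tetraploid yield from the treated yield, give a confidence interval, and use Fisher's exact test if counts are small. A clear excess belongs to oryzalin.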